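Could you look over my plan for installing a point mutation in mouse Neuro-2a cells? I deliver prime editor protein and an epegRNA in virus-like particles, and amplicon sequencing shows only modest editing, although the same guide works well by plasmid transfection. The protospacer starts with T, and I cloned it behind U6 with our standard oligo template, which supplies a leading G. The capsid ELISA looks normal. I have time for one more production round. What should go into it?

Reclone the guide with a spacer of exactly 20 nucleotides. Make one version that starts with the native T and another with G followed by protospacer positions 2–20. Sequence both plasmids to confirm that the overhang has not supplied another G.

Your template made a 21-nucleotide spacer, which can cost roughly three- to fivefold in particle editing at some targets. The epegRNA tends to be the scarce component, and an overhanging G probably weakens its loading into the editor. Transfected cells keep making both components, so your plasmid result can hide a defect that matters with one brief dose. The ELISA counts particles whether or not they are well loaded.

Produce and concentrate both new versions alongside the current one. Apply a replicated dilution series at matched particle doses, and sequence after about three days. Divide correctly edited, indel-free reads by all aligned reads, and compare where editing still rises with dose.

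The evidence covers only a few targets in cultured cells, and neither short design always wins, so let these curves decide.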